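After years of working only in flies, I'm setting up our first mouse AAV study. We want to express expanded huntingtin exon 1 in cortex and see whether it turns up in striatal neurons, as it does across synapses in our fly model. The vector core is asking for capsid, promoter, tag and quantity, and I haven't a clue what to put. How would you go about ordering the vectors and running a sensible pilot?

I'd order AAV8 with the human synapsin promoter, and design the pilot to distinguish protein spread from vector spread. AAV can reach connected neurons, particularly AAV1, and degenerating axons might release it, so striatal huntingtin alone won't prove transfer.

1. Order expanded exon 1 (around Q74 to Q100) and a matched Q23 control, each with a small C-terminal HA tag, since GFP can alter aggregation. Have the repeat length verified in the final plasmids.
2. Include a separately translated nuclear fluorophore in each vector to flag transduced cells. Look for it in the striatum of the expanded-repeat mice themselves, because a harmless Q23 or reporter-only control only tests intact axons.
3. Ask for 100 µl of each, purified for in vivo use, at 10^13 genomes per ml or thereabouts, in 5 µl aliquots.
4. With animal and biosafety approvals in place, have an experienced surgeon help you inject 300 nl into one motor cortex. Try 10^12 and 5 × 10^12 genomes per ml, with three or four mice per construct and dose at both four and eight weeks.
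5. Stain for HA and DARPP-32, and use confocal stacks, because labelled cortical terminals easily masquerade as striatal inclusions.
6. Check positive neurons for vector RNA by RNAscope, and assess cortical cell loss against the uninjected side. Protein without transcript, at a dose that spares cortical neurons and their terminals, is your convincing result.

If vector does spread, use Cre-dependent constructs in a cortical driver such as Emx1-Cre, first checking that your striatal target neurons lack Cre activity.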